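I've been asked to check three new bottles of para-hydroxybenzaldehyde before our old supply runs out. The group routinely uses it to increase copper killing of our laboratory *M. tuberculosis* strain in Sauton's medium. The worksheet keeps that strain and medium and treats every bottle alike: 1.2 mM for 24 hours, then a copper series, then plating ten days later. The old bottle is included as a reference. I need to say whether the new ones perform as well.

Is one schedule enough? It would worry me with different aldehydes, since timing can reverse their effects. Methylglyoxal, for instance, sensitizes when added with copper but seems to protect when added first. However, all my bottles contain para-hydroxybenzaldehyde, and a day's pretreatment already works for it in this strain and medium. A simultaneous arm would add nothing to this check.

I'll follow the worksheet, include the usual time-matched untreated, copper-only and aldehyde-only wells, and compare each bottle's extra killing with the reference at the same copper dose.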